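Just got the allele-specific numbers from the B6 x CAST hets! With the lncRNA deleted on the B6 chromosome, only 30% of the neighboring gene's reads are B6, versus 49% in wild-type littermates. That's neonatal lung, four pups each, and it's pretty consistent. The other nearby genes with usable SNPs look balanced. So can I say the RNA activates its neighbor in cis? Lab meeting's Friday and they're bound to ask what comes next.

You can say the deletion lowers the neighbor's expression in cis, but not yet that the RNA activates it. Going from 49% to 30% means the B6 allele is down about 55%, assuming CAST is unchanged. That's a nice result, but losing a DNA enhancer or the act of transcription would look the same.

A deletion can also remove a termination signal while sparing a promoter, even an unannotated one, letting a transcript run antisense into the neighbor and possibly lower it. Check strand-specific coverage across the interval in both genotypes. A mutant-only extension would leave normal regulation unresolved until you test it by restoring a terminator.

Next I'd insert a strong poly(A) cassette early in the lncRNA, leaving the DNA otherwise intact, and confirm that downstream transcription stops. If the neighbor stays balanced and the deletion showed no readthrough, that favors a DNA element, possibly the lncRNA promoter. If it skews, transcription or the RNA matters.

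For a quicker look, try two or three gapmers in primary lung cells from your hets. Only CAST still makes the intact lncRNA, so if the RNA matters, knockdown should push the ratio back toward 50:50. Target near the 3' end, because gapmers can also terminate transcription.

For Friday, plot each pup separately, show that several SNPs agree, and put lung ATAC and H3K27ac tracks over the deletion. Propose the reciprocal cross to check parent-of-origin effects, and if the allele came from 129 ES cells or retains a selection cassette, mention that, since either could cause a skew.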